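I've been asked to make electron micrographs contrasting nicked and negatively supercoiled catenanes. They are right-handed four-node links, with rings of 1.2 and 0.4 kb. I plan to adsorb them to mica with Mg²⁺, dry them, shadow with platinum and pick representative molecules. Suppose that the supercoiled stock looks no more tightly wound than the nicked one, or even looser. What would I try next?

My first impulse would be to remake the stock. But I would be judging it after laying it flat, and flattening needn't preserve every kind of distortion equally. If it removes most of the expected kind, a smaller one of opposite sign may determine the picture.

What else distorts these rings? The right-handed link puts positive writhe into the larger one. With a nick, that probably becomes a loop that gathers the crossings together, whereas negative supercoiling would fight it. And Mg²⁺ mica leaves small DNA few of its plectonemes. I could discard an intact stock, or pick atypical molecules just because they match my expectations.

In liquid AFM, catenanes of nearly this size look more clustered when nicked than when supercoiled. Drying and shadowing might change that, so I can only suspect the same reversal in my replicas.

I'll first run both stocks on a gel to establish their states independently. Next I'll take nicked and supercoiled unlinked plasmids through the identical preparation and count their crossings. If few survive in the supercoiled control, openness can't be taken as evidence of relaxation. A Ni²⁺ deposition should retain more writhe, though I can't assume how it will rank the catenanes. Before choosing any pictures, I'll tally open, taut, bow-tie, clustered and unclassified shapes, including the untraceable ones. If the verified supercoiled stock really favours open shapes, an open molecule goes in the figure, with the deposition conditions in the caption.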